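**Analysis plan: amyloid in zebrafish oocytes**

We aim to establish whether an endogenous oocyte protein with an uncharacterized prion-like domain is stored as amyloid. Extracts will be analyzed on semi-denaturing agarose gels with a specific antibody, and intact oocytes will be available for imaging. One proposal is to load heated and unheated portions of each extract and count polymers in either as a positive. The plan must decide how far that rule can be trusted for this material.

**Rationale.** Conventional scoring demands an unheated smear that boiling converts to monomer, and it can fail in two ways. Unheated samples miss polymers that enter the gel only after boiling, as those of Ogataea methanolica Sup35N-YFP do. Requiring collapse rejects polymers that partly survive boiling, as those of both that fusion and its NM counterpart do. Using boiled samples alone would lose others, such as S. cerevisiae Sup35 polymers.

The O. methanolica behavior is that of tagged proteins made in baker's yeast, and expecting it of a native fish protein would be an extrapolation. Paired lanes let us proceed without assuming either pattern. We regard the proposed rule as a usable source of evidence that needs corroboration, since a smear does not demonstrate amyloid structure and could conceivably form during extraction or heating.

**Procedure.**

1. Extracts will be cleared at 1,600 g for 10 minutes and made up to 1% SDS and 50 mM DTT in Tris-acetate-EDTA with glycerol.
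2. Each will then be divided, without exception. One aliquot will stand at room temperature for 7 minutes, and its partner will be boiled for 7 minutes.
3. Pairs will be resolved on 1.8% agarose with 0.1% SDS. A known heat-sensitive amyloid will accompany them, and the run will be repeated if it fails to collapse.
4. Both lanes will be scored, and a smear in either will count whether or not boiling yields monomer.
5. Assemblies containing the protein will be examined in oocytes for staining with 30 μM thioflavin T over 20 minutes, and for survival in 10% 1,6-hexanediol over 10 minutes with a permeabilizing agent. Both are required, because condensates can become resistant without detectable amyloid filaments.

**Decision.** Two smear-free lanes will be recorded as no polymer detected, and an unsupported smear as SDS-resistant material. We will report evidence of amyloid storage when either lane smears and both imaging criteria are met.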